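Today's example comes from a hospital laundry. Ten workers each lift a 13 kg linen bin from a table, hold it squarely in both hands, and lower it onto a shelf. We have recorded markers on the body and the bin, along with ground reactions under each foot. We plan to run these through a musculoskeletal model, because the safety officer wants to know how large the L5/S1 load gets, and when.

Ordinarily, you would give each hand F = −(m/2)(a − g), with m the bin's mass, a its acceleration and g the gravity vector. But weight transfers gradually, so you would be loading the hands fully while the table or shelf still carries a share.

That makes the first and last quarters of handling unreliable, just where spinal load tends to peak. Those peaks can be up to about 25% too high, and shifted towards pickup or placement.

Our officer needs both size and timing, so fit six-axis load cells to the handles and record them alongside ground reactions. Transform the readings into laboratory coordinates and apply them in place of the bin's mass.

Until then, extract early and late peaks separately and call them provisional. Inspect the vertical pelvis residual, the artificial force that balances the model. Its maximum should stay below 5% of peak net external force. Use the maximum, because a whole-phase average can bury a brief spike. Laboratories have had mixed results here, so compare modelled and measured forces in your own setup.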